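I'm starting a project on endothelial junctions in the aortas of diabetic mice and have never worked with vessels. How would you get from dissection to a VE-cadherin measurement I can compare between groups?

I'd stain the aorta en face, which shows the whole junctional network, whereas cross sections give only dots.

Immediately after euthanasia, perfuse through the left ventricle with 10 mL of PBS, then 10 mL of 2% paraformaldehyde. Remove the thoracic aorta without stretching it, trim the fat, open it lengthwise and postfix for 15 minutes. Never touch the lumen or let it dry, and practise on spare mice first.

Permeabilize in 0.2% Triton for 10 minutes, block in 5% donkey serum for an hour, and incubate overnight at 4°C with goat anti-mouse VE-cadherin, starting at 1:100. Use a far-red secondary to minimize elastin autofluorescence, add DAPI, and mount with the endothelium against the coverslip. Include a no-primary control and both groups in every run.

Take five confocal stacks per mouse at 63x with fixed settings. Sample the same descending region away from branches, since disturbed flow makes even healthy junctions irregular. In Fiji, project the endothelial slices and, blinded, measure the percentage of traced cell border covered by VE-cadherin. Average to one value per mouse, starting with six to eight age- and sex-matched mice per group.

Add a western blot if you need total protein, or Evans blue if your question is leakage.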